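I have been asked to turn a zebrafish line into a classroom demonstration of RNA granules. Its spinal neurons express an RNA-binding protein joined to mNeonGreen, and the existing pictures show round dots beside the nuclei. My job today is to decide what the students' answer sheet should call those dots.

I cannot call them granules yet. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci in worm neuronal cell bodies, strongly when overexpressed and weakly at single copy. The evidence is slim and excludes fish, so I must check. Reducing expression or moving the tag could preserve such foci. I will image mNeonGreen alone, matching promoter, level, neurons and age, and rebuild the fusion at similar expression with monomeric EYFP (A206K), which stays diffuse in worm neurons. I need dots that survive the swap and are missing from the tag-only fish.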